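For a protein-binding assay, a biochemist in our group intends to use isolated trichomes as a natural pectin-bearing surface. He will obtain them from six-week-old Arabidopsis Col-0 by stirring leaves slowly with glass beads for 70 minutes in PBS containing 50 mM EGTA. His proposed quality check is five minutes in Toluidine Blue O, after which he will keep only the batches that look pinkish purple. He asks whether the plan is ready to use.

The customary five-minute stain would have him discarding batches that still contain pectin. It is long enough for vortexed trichomes, but stirred ones mostly remain faint at that stage and are pinkish purple after about an hour. This rests on appearance alone, so he should view his first batch at both times. He should also stain a separate sample with Ruthenium Red, where an even red confirms pectin without guaranteeing that all of it remains. The plan can go ahead once it specifies an hour's staining and that cross-check before any batch is rejected.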